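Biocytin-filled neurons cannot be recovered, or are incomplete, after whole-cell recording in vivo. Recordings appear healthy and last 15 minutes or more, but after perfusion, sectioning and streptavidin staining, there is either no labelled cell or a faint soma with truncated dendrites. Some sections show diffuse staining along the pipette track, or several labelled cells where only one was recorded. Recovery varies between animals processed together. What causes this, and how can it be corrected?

Most likely the soma tears during pipette withdrawal, since 15 minutes usually fills dendrites. Retract slowly along the pipette axis, watching the test pulse until an outside-out patch forms. If cells that resealed are the ones recovered, that confirms it.

Track staining and extra cells indicate spilled biocytin. Drop to 20 to 30 mbar at recording depth, limit penetrations and space them 300 µm apart.

Faint cells despite resealing suggest underfilling. Use fully dissolved 0.3 to 0.5% biocytin, keep access below about 50 MΩ and perfuse within two hours.

If failures follow poorly cleared brains, improve perfusion and postfix overnight in 4% paraformaldehyde. Keep every section, since truncated dendrites often continue in the next, and stain overnight with 0.3 to 0.5% Triton. A filled slice neuron processed alongside checks the staining.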